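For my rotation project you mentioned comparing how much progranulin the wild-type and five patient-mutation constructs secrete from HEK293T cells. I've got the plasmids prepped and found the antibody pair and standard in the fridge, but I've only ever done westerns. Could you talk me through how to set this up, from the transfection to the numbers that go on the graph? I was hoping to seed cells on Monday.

I'd transfect all six constructs side by side and measure progranulin in both medium and lysate by sandwich ELISA, which separates poor secretion from poor expression. First check the antibody epitopes, since mutations, especially truncations, can remove them.

- On Monday, seed 12-well plates at 200,000 cells per well, with triplicates for each construct and empty vector.
- On Tuesday, transfect each well with 0.5 µg DNA using your usual reagent.
- On Wednesday, gently change to 1 mL of fresh medium.
- On Thursday, 24 hours later, collect the medium and spin out debris. Rinse the cells, lyse in 200 µL RIPA with protease inhibitors, and freeze aliquots of both at −80 °C.

For the ELISA, follow the pair's datasheet where it differs from these typical conditions. Use 100 µL per well, washing three times with PBS containing 0.05% Tween between steps up to the TMB.

- Coat a high-binding plate overnight with 2 µg/mL capture antibody in PBS, then block for an hour with 300 µL of 1% BSA.
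- Add samples, blanks and a seven-point, twofold standard series in duplicate for two hours.
- Add detection antibody for two hours, then streptavidin-HRP for 20 minutes, assuming it's biotinylated.
- Develop with TMB for about 15 minutes, stop with acid and read at 450 nm.

Run a pilot with wild type and empty vector at 1:10, 1:100 and 1:1,000, then test everything at two dilutions, as some mutants may be far lower.

Fit a four-parameter logistic curve and multiply in-range readings by dilution and sample volume. Subtract the empty vector values, because HEK293T cells make their own progranulin, and normalise to lysate protein by BCA. Plot secretion as a percentage of wild type, alongside the medium-to-lysate ratio, with one point for each of at least three independent transfections.

Save some of each sample for a western, ideally with a polyclonal or anti-tag antibody, and confirm any difference before calling it a secretion defect. A pair can misread a mutant against the wild-type standard even when both epitopes are intact and the dilutions agree. A strong band with little ELISA signal suggests that the pair misses that mutant. In that case, use densitometry, or purify a little of the mutant from HEK293T medium, measure it by A280 and use it as its own standard.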